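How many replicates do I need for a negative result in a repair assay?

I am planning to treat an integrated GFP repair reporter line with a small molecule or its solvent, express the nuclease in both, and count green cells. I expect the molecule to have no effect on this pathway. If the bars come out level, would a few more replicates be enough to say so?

Replicates alone won't do it. Level bars can also arise when a drug lowers repair while adding fluorescence of its own, and every replicate would carry the same addition.

Birabresib, for instance, makes U251 EJ2-GFP cells fluoresce robustly with no nuclease present. The artifact is only established for that pairing, and several inhibitors of other targets give no such robust background in that line. Still, checking should be your default for each drug and reporter.

Plate an extra pair of samples, one with your molecule and one with solvent, and leave the nuclease out of both. Match the dose and exposure time to the real assay. Then compare their GFP-positive percentages. Solvent alone can't tell you what the molecule does.

If the molecule adds a sizable amount relative to what the nuclease normally induces, your readout is confounded. Pre-cut, non-replicating reporter plasmids are a workable substitute. Normalize them to a transfection marker and to parallel transfections of wild-type fluorescent protein plasmids under each treatment. If background stays put, keep your design and run those replicates.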